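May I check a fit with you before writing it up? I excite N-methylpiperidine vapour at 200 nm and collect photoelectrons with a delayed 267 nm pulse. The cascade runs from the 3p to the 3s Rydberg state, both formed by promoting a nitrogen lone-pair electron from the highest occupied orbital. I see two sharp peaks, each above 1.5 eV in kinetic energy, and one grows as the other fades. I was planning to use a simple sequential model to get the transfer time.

Go ahead with that model. A slow step can hide when an intermediate has a deep hole and ionizes to a cation state beyond the probe's reach. Your two states share a hole in the highest occupied orbital, so both correlate with the ground-state cation, and their electrons emerge with ample energy. That problem does not apply here. Fit both peak areas to 3p → 3s kinetics convolved with your instrument response, allowing for 3s decay. Inspect the residuals and report the shared decay and rise time with its uncertainty.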